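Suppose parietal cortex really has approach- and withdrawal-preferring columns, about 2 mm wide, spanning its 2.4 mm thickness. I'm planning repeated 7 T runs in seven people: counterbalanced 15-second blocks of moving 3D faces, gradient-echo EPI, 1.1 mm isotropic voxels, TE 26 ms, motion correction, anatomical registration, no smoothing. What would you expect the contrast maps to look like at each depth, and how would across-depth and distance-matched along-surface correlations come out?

Your 1.1 mm voxels sample a 4 mm approach–withdrawal cycle adequately, so the main question is how much the vasculature distorts it. Gradient-echo signal is weighted towards pial veins, and ascending veins carry deep signals upwards. To erase the pattern, these would have to mix blood across several millimetres at every depth. Large veins may do that locally near the surface, but their influence falls with depth, and subtracting two closely matched conditions cancels much of their shared response. I would expect superficial amplification, blurring and a few vessel-bound hotspots, with the columns surviving.

Partial volume also matters, because 2.4 mm spans only about two voxels. Neighbouring depth samples will share signal, inflating their correlation. Distance matching largely addresses this, since voxel blur also acts along the surface, and correlating independent runs removes shared noise.

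Given your premise, expect interleaved approach and withdrawal patches about 2 mm wide, reproducible within each person and in the same positions at deep, middle and superficial levels. They should be strongest but blurriest superficially, and weaker and noisier near white matter. Across-depth correlations should be clearly positive, declining modestly with separation. Along-surface correlations should fall faster, approaching zero by roughly 1–2 mm and possibly turning negative near 2 mm if the alternation is regular. Across-depth should therefore exceed along-surface correlation, most clearly at the larger separations. Because radial drainage also favours that ordering, showing that the patches persist in deep cortex after masking veins would strengthen the columnar interpretation.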